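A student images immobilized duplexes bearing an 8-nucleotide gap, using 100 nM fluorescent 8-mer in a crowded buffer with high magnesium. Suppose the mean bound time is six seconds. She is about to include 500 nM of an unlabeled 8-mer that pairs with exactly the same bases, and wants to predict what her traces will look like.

**1. Should she expect fewer events that still last six seconds?**

She should expect fewer and shorter events. Constant duration assumes that the competitor enters only vacant gaps, yet at 100–600 nM it can also hasten probe departure without a designed toehold. The mechanism is unsettled and labs disagree on the effect, so she must test it in her own buffer.

**2. Which measurements would settle the matter?**

She should titrate perfect and single-mismatch competitors separately, starting at zero, and obtain dwell and frequency at each concentration C. For two-exponential fits, τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where the weights are populations. She can then try 1/τ = 1/τ₀ + kC. A flat plot supports blocking alone. Faster imaging checks for overlooked events, and removing competitor afterward checks for vanished sites.

**3. If frequency and dwell both halved, what would follow?**

Localizations would drop to about a quarter, and k would be (1/3 − 1/6)/(5 × 10⁻⁷), roughly 3 × 10⁵ M⁻¹ s⁻¹. Assuming unchanged dwell would wrongly imply that frequency had fallen fourfold.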